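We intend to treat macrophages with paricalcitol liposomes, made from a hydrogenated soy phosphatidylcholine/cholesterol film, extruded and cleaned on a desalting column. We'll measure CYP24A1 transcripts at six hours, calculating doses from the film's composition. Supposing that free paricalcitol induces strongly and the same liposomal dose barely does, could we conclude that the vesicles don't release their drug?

Unresponsive cells would be the obvious worry, but strong induction by free drug would dispose of that.

The weak link is that your dose is counted upstream of a separation. Cargo that was left behind there produces the same silence as cargo that is locked inside its carrier.

Hydrogenated soy lipid is saturated and resembles DSPC, so your paricalcitol might stay on the filter or column. You would then be attributing an underdose to slow release.

I suspect this because the related calcitriol is only about 2% retained by extruded, dialysed DSPC/cholesterol liposomes of either charge, probably through exclusion from tightly packed chains. DOPC retains about 60%, with similar size and zeta potential. Your drug, lipid and cleanup differ, so test it: measure drug and lipid chromatographically before extrusion and after the column, correcting for dilution. If drug recovery falls far below lipid recovery, try DOPC. Pursue uptake or release only if the gap persists at equal measured doses.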